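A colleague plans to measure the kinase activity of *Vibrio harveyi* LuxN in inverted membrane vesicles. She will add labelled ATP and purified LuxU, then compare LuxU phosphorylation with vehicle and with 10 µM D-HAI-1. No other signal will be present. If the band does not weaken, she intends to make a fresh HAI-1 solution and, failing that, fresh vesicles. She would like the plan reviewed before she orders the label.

Her fallback is sensible. The occasion for doubting a negative HAI-1 result is a light assay in living cells. In at least one luxM luxS strain in mid-exponential growth, sound HAI-1 produces roughly a thousandfold less light than AI-2 does, and shows its activity mainly by enhancing low AI-2. That finding varies among laboratories, so anyone using such cells should try the signals singly and mixed.

She, however, is measuring the receptor's kinase activity in vitro. There, HAI-1 by itself inhibits LuxN about as well as AI-2 inhibits its own receptor kinase. An unchanged band at 10 µM therefore points to the reagent or the preparation, and adding AI-2 would tell her nothing useful.

She should match solvent, protein and reaction time between tubes, and keep the exposure below saturation. If inhibition is missing, she should try fresh HAI-1 on the same vesicles, then a trusted stock on new vesicles, so that each repeat changes little enough to locate the fault. The plan can go ahead as written.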